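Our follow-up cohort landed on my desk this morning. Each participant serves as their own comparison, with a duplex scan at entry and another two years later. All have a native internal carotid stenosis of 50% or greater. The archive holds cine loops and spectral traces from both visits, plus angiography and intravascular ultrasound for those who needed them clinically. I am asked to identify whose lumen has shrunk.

Subtracting one velocity from the other is tempting, but plaques can also grow along the artery. Among lesions of about 7 mm or more, longer ones have faster jets for the same opening. My instinct about viscous drag gives the wrong sign here.

The working model for peak-systolic velocity is PSV = 0.31 × L/A + 2.02. If area stays at 4 mm² while length goes from 12 to 18 mm, it predicts a rise from about 2.95 to 3.4 m/s. I would have called that a shrinking lumen. So I need a fresh length at every visit.

I will start by removing visits involving a stent, near-occlusion, dense calcium or contralateral disease reaching 50%. For the rest, I will log the highest PSV and end-diastolic velocity (EDV) in m/s. Two readers will measure the narrowing from end to end in millimetres, using whichever diastolic view shows it longest. Their agreement matters because the coefficients were built on angiographic lengths, and duplex is an unvalidated stand-in.

Then I will compute A = 0.31 × L/(PSV − 2.02) and A = 0.12 × L/(EDV − 0.63) per visit, sending conflicting pairs back for rereading. I cannot use zero or negative denominators, trust tiny ones or accept an area bigger than the normal vessel downstream. At least a quarter of lesions will probably yield nothing. I will list those under 7 mm separately, as the length effect may be absent.

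Before comparing visits I need a local test, since other laboratories' findings conflict and I am applying a between-patient relation to change within a person. With angiographic lengths and intravascular areas, I will refit the lines and revisit the cutoff. Participants kept out of that fit should show smaller errors than with velocity alone, without drift across lengths. Small area changes will still be reported as inconclusive, and my list will not determine anyone's treatment.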